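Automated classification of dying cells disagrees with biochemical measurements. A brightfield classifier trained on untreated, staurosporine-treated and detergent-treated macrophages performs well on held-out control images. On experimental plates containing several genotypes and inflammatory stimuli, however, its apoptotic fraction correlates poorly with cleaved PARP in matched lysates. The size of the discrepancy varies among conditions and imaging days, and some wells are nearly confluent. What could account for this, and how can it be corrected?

Most likely the classifier misreads unfamiliar phenotypes, although the assays also measure different things.

1. Inflammatory stimuli can cause pyroptosis or necroptosis, which detergent mimics poorly. Retrain across genotypes and stimuli using caspase reporter and PI time courses, inhibitor controls and an uncertain class. Pyroptotic cells can also turn reporter positive, so require signal before PI for apoptosis.
2. Crowding and daily imaging differences distort classification. Seed subconfluently, standardize focus and illumination, and validate on held-out days.
3. Cleaved PARP is a transient bulk signal, lost with detachment or lysis and also produced during inflammasome activation. Include floating cells, sample several times and normalize to total PARP.
4. Nigericin can swell gasdermin D-deficient macrophages, probably osmotically, hiding apoptosis. This varies between labs, so compare any such wells with 5 mM ATP, including an NLRP3-inhibited control.

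First, image a few discordant wells, then fix and stain them for cleaved PARP. Cell-by-cell disagreement implicates the classifier, especially if it tracks density or day, while agreement implicates the lysates. Meanwhile, score death by fluorescence.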